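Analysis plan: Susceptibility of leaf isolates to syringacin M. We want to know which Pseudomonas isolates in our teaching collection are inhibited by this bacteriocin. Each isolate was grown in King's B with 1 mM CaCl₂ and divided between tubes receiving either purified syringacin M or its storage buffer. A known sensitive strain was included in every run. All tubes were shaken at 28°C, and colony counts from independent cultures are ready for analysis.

We will calculate log10(CFU with buffer / CFU with bacteriocin) for each culture and report each isolate's mean and confidence interval. Runs will count only if the known sensitive strain is inhibited.

When living producers supply syringacin M, even strong induction can give false negatives, probably because the protein remains intracellular. Such co-cultures call for drying and regrowth. Our tubes received purified protein, so nothing needs releasing and the broth counts can be used directly. Values near zero will indicate no detectable susceptibility at this dose.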